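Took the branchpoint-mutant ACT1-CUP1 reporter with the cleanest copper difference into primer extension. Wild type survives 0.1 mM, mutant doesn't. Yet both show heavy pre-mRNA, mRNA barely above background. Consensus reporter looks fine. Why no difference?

Both strains are probably near the detection floor of primer extension. Surviving 0.1 mM copper takes very little mRNA (the consensus reporter typically tolerates 1 mM or more), so a severalfold difference can decide growth while both bands look like background. Your consensus result says the assay works.

Switch to RT-qPCR with an exon-junction primer, normalized to total reporter RNA, using three biological replicates and no-RT and no-reporter controls. Also spot a finer copper series, from 0.025 to 0.3 mM.

For a convincing gel, use a milder branchpoint reporter, since the cleanest plate difference often comes from one that barely splices. Pick one with a clear wild-type mRNA band, even if both strains survive 0.1 mM, and keep your current one for plates. If qPCR shows equal mRNA, compare the strains carrying intronless CUP1, because your mutant may be copper sensitive for reasons unrelated to splicing.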